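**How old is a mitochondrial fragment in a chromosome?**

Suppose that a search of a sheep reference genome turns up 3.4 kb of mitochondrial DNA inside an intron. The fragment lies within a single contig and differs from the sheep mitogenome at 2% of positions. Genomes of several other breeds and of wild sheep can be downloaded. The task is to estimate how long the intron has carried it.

Begin by verifying that 2%. Use the flanking sequence to extract the same locus from independently assembled genomes, and measure each copy against one mitogenome. Finding the fragment present is insufficient, because assembly can apparently substitute true mitochondrial bases inside a correctly placed insertion. A fragment really 10% diverged may then seem five times too young. The cause is unproven, and most loci agree between assemblies. If yours agrees, date it. If it is several points less diverged than its counterparts, first reconstruct it from raw long reads anchored in the flanks.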